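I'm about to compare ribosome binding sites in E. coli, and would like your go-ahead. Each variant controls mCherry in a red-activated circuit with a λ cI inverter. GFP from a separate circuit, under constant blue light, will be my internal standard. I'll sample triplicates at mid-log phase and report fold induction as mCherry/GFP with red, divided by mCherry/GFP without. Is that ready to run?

Your standard shares a cell with a regulator that your treatment changes. Normalising works only if the reference ignores the treatment, and an inverting switch can disturb its neighbours most in the uninduced sample, where its repressor peaks.

For you, GFP may be low without red and recover with it. That would understate fold induction, making good variants look mediocre.

Through a mechanism nobody has established, a cI inverter can depress an unconnected circuit while its own output is off, opposite to the effect of burden. So validate the standard first. At your blue setting, compare background-corrected GFP per OD with red off (high cI) and on (low cI). Do likewise with the sensor lacking its inverter. A rise confined to the inverter strain implicates the inverter. If GFP moves, calculate induction from mCherry per OD instead.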